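A reagent with two actions yields one number, which tends to be attributed to the action on the label. Ivermectin silences mouse neurons fitted with an engineered channel, but large doses reduce sleep without it. Compared only with vehicle, the treatment can make irrelevant neurons appear to promote sleep.

Likewise, peroxide joins two engineered cysteines in an ion channel, so that the link's effect on current can be measured. It can also inhibit through one unpaired cysteine, possibly by oxidising it irreversibly, and the link gets blamed for both losses.

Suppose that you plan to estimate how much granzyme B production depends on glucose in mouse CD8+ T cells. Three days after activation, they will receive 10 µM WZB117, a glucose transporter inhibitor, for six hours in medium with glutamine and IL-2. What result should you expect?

Production may fall, but respiration could be contributing unseen, like the unpaired cysteine, and exaggerating glucose's role. Reducing the dose helps with ivermectin but may fail here. In activated human CD4+ cells, WZB117 can depress respiration from 1 µM, probably off-target, yet fully block glycolysis only near 100 µM. Labs' findings are inconsistent and mouse cells may differ, so check:

1. Record oxygen consumption and acidification in glucose-free medium with glutamine.
2. Inject vehicle or 1 to 100 µM inhibitor, and record for 25 minutes.
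3. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L.
4. Require strong glycolytic inhibition with normal respiration and viability, and confirm under your assay conditions.
5. If no dose qualifies, withdraw and restore glucose instead.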